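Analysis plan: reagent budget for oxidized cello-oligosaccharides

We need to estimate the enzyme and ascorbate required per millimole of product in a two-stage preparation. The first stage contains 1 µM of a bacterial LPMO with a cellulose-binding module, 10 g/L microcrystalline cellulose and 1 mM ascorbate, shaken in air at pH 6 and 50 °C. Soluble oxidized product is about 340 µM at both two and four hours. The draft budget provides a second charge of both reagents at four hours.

The second charge will be chosen experimentally before it is costed. An LPMO can fail far below its melting temperature, probably through oxidative self-damage, while usable reductant and cellulose remain. More ascorbate can then lower the yield from fresh enzyme, probably by generating excess hydrogen peroxide. The draft could therefore pay for an extra reagent and obtain less product.

1. We will compare the plateau with the starting ascorbate. At about one ascorbate per cleavage, 340/1,000 = 0.34 leaves room for remaining reductant. This is only a screen, because it omits side reactions and oxidized sites on the solid.

2. At four hours, we will divide the mixed suspension into five replicated arms. They will receive nothing, enzyme alone, ascorbate alone, enzyme plus ascorbate, or cellulose plus ascorbate. All doses will match the originals, and the enzyme will be copper-loaded with excess copper removed.

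3. After about 20 more hours, we will filter, digest the soluble products with an endoglucanase, and quantify oxidized dimers and trimers chromatographically.

4. We will multiply each concentration by its dilution factor and subtract the similarly corrected control to obtain the gain.

5. A gain with enzyme alone, and none in the enzyme-free arms, will identify inactivation. **The second charge will include ascorbate only if enzyme plus ascorbate beats enzyme alone.**

6. For the chosen arm, we will divide the total amount of each reagent used in both stages by the final millimoles of soluble oxidized product. These figures will set the budget.

The evidence for the ascorbate penalty covers few enzymes, and its mechanism is inferred, so we will use only our own measured yields. Any third stage will require a repeat of the test, since the reductant must eventually run out.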